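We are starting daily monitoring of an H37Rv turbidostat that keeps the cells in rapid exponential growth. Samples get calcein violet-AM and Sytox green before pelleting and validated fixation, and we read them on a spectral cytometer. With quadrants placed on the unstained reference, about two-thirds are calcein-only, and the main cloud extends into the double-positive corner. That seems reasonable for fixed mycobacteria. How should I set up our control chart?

Redraw the gate before charting anything. Cells growing like yours should be around 90–95% calcein-only, with 0–5% Sytox-only, even after fixation. Your quadrant probably splits healthy cells, because the unstained reference lacks their background Sytox signal. Check unmixing with single stains, keep the calcein cutoff, and draw a polygon around the whole stained live cloud. Confirm that heat-killed cells fall outside it, then reanalyse several days' samples to establish your own centre line, since my range comes from one laboratory. If double-positives remain plentiful, check whether dilution has stalled and let the culture age.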